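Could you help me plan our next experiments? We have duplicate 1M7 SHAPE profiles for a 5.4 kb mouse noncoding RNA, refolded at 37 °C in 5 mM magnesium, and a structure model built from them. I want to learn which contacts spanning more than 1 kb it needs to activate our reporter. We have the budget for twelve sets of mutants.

Start by computing a second model without SHAPE, allowing any pairing distance in both. Your profiles reflect the prevailing conformation in the tube, so they can suppress contacts that form briefly or need proteins. Resampling or nudging the parameters may leave those hidden.

Divide your twelve sets among helices found in both models, only with SHAPE and only without it, choosing the most probable in each group. Do not mark down the last group for reactive strands or competing hairpins. Support for this strategy is limited, so let compensatory rescue decide each case.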